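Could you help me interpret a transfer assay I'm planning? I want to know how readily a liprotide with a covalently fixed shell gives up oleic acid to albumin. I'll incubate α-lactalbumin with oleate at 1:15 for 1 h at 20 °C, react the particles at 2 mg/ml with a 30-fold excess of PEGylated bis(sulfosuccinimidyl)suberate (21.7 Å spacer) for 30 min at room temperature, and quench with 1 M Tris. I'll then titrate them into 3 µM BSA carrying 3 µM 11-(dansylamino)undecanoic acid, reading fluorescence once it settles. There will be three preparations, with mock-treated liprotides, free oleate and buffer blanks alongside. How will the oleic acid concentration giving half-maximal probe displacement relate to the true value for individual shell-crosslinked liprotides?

A bifunctional crosslinker could join neighbouring liprotides as well as fix each shell, but your concentration makes that minor. At 2 mg/ml you have about 140 µM protein and, with a few proteins per particle, a spacing of roughly 35 nm against a 2.2 nm spacer. Once one end attaches, lysines in the same shell are far more available than those on another particle. Occasional dimers would also hold oleate much as single particles do, and reading at equilibrium removes any effect of slower release.

Your half-maximal concentration should therefore closely match the value for individual crosslinked liprotides. A higher value than the mock-treated sample would mean the modified shell retains oleic acid more strongly.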